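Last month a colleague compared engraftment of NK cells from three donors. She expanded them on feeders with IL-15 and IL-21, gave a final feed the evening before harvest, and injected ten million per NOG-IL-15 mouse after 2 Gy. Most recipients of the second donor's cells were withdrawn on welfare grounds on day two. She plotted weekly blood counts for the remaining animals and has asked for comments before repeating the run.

The final feed is the first thing to change. Freshly stimulated NK cells can trigger rapid weight loss that varies by donor, so her surviving mice are probably a biased sample. She should wash all cultures and withhold every cytokine, including IL-15, for the last two to four days, starting with two. Engraftment should hold up. Her radiation dose probably added to the harm, and 0.9 Gy four days beforehand is a better starting point. Because reports are few and inconsistent across laboratories, she should first test each donor beside irradiation-only mice, weighing daily.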